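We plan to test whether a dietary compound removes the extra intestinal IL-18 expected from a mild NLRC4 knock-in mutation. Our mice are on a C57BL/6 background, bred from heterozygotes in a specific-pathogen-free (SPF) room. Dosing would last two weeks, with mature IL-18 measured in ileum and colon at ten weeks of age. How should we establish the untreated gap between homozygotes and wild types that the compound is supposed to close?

Your design needs a reference group in which the pathway is quiet, so ask whether anything else switches it on. When the surroundings deliver the same push as the factor under study, the reference reads high and the factor has little left to add. A nitric oxide donor, for instance, depolarizes isolated snail neurons but barely affects them in intact nerve tissue, which makes its own nitric oxide. Blocking that production brings the response back.

Your competing source is the normal microbiota, which induces intestinal IL-18 in both genotypes. That is probably why a mildly overactive inflammasome can be invisible even between matched littermates. You could decide that there is no excess to treat, or credit the compound with correcting the mutation when it only dampens the response to bacteria.

Establish the gap germ-free, where wild-type IL-18 nearly disappears and mutation-driven IL-18 can persist. Allow several months to transfer heterozygous embryos into germ-free foster mothers and intercross the offspring. Keep both genotypes in SPF housing too, since the evidence comes from one line. Assay flushed, whole ileum and colon from all four groups together, and require a stronger 18 kDa mature band in mutants before you begin dosing.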